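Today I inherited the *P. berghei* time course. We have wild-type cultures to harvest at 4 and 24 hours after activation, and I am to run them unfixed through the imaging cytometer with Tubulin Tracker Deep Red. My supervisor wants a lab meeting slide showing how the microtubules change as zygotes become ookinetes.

The natural first move is to stain both harvests directly and expect brighter ookinetes. I would probably see the reverse, because intact ookinetes largely keep this dye out.

I will therefore give the 24-hour cells 2 minutes in 250 µg/mL lysophosphatidylcholine and wash before staining. The zygotes can go straight into dye. Only some ookinetes will label, so my slide will give that fraction and compare patterns, since brightness also depends on entry. Not every lab finds this, so I must check against untreated ookinetes from the same flask.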